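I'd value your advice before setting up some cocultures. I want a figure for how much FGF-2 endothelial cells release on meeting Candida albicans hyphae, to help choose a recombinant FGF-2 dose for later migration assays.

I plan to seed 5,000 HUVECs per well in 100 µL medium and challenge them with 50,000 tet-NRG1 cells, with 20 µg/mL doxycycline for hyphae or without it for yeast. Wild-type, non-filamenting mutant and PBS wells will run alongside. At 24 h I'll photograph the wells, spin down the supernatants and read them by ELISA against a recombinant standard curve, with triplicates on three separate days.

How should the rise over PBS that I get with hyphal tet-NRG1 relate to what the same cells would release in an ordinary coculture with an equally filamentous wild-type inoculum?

I'd expect about the same rise from both, so hyphal tet-NRG1 should give you a usable figure for an ordinary wild-type coculture.

FGF-2 has no signal peptide, and much of it sits inside endothelial cells until their membranes are injured. With ten fungi per cell for 24 hours, invading hyphae should cause extensive damage. Doxycycline switches off the extra NRG1 and allows the normal hyphal programme to run, so two equally filamentous inocula should liberate similar amounts from the same cellular stores.

The one difference I'd pause over is the doxycycline itself, since your PBS wells lack it. At roughly 40 µM it can slow proliferation and inhibit metalloproteinases. But to distort your figure, it would have to injure the cells on a scale approaching that of the hyphae, or greatly change their FGF-2 stores before they are damaged. Neither seems likely when HUVECs generally survive a day at that dose and invasion starts within hours. Your wild-type wells also give you the drug-free comparison on the same plate, and a modest shift wouldn't alter a dose that you will titrate in severalfold steps.

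I'd run it as planned, expecting the yeast and non-filamenting wells to sit much nearer PBS. Take the hyphal concentration minus the PBS value, average it across the three days, and centre your migration doses there, with points about threefold and tenfold to either side.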